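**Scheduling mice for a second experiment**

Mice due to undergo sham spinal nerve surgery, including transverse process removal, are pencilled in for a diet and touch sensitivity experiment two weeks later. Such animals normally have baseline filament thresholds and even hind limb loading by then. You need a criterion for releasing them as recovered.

**Risk:** Rats can pass both checks two weeks after this operation yet overreact to painful forces on the operated side. Reports conflict, so verify this in your mice.

**Fix:** Test shams and naive mice preoperatively and before release, using mouse-appropriate forces extending well above threshold. Rate responses from 0 (nothing) through 2 (withdrawal) to 4 (licking or biting). Calculate the area under max(mean rating − 1.2, 0), from preoperative threshold to a fixed top force. Release them only if the confidence interval for sham change minus naive change excludes a meaningful excess.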